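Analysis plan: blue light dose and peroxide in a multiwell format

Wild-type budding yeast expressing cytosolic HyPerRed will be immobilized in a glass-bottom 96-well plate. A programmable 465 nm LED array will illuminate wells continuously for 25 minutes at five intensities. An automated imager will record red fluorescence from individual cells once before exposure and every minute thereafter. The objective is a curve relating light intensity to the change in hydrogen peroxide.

Primary outcome. The outcome will be the sensor signal relative to that of the peroxide-insensitive variant C199S. Under continuous blue light, HyPerRed fluorescence in budding yeast remains constant for a couple of minutes and then decreases while peroxide increases. Bleaching that exceeds the brightening is the probable cause. Change from baseline alone would thus imply a loss of peroxide, and it could not order the five doses, because the rate of fading also depends on intensity.

Plate layout. Each intensity will have its own wells of C199S cells. These will share the sensor wells' imaging settings and timing relative to the start of illumination. No reference curve will be reused for a different intensity.

Calculation.

1. Red fluorescence will be extracted for each tracked cell at every time point.
2. Each cell's values, in sensor and reference wells alike, will be divided by that cell's value before exposure.
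3. Normalized C199S values will be averaged for each combination of time and intensity.
4. Each normalized sensor value will be divided by the corresponding average.

All time points will be treated this way, including those in the initial plateau. Decay curves fitted to sensor wells will not replace the reference, as they can remove a slow, real response.

Interpretation. A ratio greater than 1 will be read as increased peroxide. The ratio expresses relative change, without giving a concentration, and rests on both probes being dimmed by the same proportion. In wild-type cells it is expected to rise during illumination, and to rise further under stronger light.

Instrument check. The timing and rate of fading may be different on this imager. Normalized C199S traces will therefore be plotted for the full 25 minutes at every intensity, including the lowest, and their drift compared with the expected signal.

Reporting. The dose-response figure will show the mean corrected ratio at 25 minutes against LED intensity.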